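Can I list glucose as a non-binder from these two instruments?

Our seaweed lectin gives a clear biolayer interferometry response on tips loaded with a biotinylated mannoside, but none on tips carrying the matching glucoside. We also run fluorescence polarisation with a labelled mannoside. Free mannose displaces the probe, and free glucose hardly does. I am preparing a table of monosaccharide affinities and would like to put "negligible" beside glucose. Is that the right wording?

The usual approach is to accept a negative once two instruments agree, but yours can both overlook the same site. The tips carry glucose linked through its anomeric carbon, which excludes pockets that bury that position. Polarisation only watches the probe's site. A separate pocket for free glucose escapes both, even if its affinity matches that for mannose. The frequency of such sites is unknown, so test your own protein.

Run isothermal titration calorimetry with each free sugar. Begin with around 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in identical buffer, correct for sugar-into-buffer heats, and adjust to reach several times Kd. Recheck a featureless run at a different temperature.

If glucose binds, compare IC50(glucose)/IC50(mannose) with Kd(glucose)/Kd(mannose). Agreement within a few fold fits a shared site, while a much larger IC50 ratio points to separate ones. Check by repeating the glucose titration with mannose saturating in both cell and syringe, where independent binding should survive.

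For now, write "not determined", and note that the immobilised glucoside was not bound and free glucose competed poorly.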